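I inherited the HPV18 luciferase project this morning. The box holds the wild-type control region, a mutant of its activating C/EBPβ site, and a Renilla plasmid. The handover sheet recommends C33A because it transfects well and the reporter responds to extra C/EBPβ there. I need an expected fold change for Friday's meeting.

Can these cells use the site at all? Extra C/EBPβ might act indirectly, so that response doesn't tell me. C33A is short of the SWI/SNF ATPases BRM and BRG1, perhaps explaining why mutations costing fourfold in HeLa or keratinocytes barely register there. I'll provisionally predict a ratio near 1. Support for this is thin and other labs' findings vary, so I'll run both plasmids in C33A and HeLa, alongside an established activating-site mutant. I'll estimate the site's contribution only where that control loses activity.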